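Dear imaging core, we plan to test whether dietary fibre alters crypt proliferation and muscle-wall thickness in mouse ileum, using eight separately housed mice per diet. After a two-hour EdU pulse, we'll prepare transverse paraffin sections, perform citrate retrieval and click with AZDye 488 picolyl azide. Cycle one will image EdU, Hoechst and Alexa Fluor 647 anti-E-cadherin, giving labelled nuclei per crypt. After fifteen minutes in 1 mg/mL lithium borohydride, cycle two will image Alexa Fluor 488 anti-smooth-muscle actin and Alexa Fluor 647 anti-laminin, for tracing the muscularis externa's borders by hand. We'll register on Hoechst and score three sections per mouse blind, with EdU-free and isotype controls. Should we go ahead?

Because both colour channels get reused, let's follow what might survive from the first cycle into the second. Lithium borohydride at this dose and duration generally inactivates Alexa Fluor 647 and 488-type dyes well, although a bright, covalently attached EdU label could leave some residue. Any leftover would appear in the smooth-muscle actin channel.

Would that alter our measurement? After two hours, EdU should sit mainly in crypt nuclei, whereas the muscularis externa is a continuous cytoplasmic band beneath the submucosa. We are tracing its borders by hand, so a few glowing nuclei are unlikely to move them, and the registered first image shows exactly where those nuclei lie. Residual E-cadherin would likewise outline epithelium, away from the borders we need. Carryover would matter much more if we were measuring intensity or co-expression.

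We should also check the chemistry for conflicts. Copper in the click reaction can damage fluorescent proteins, but we use none. Incorporated EdU survives paraffin processing and citrate retrieval, and Hoechst should survive borohydride well enough for registration. Hydrogen bubbles can lift tissue, but our proliferation images are already collected by then, and appreciable distortion should show when we align the cycles.

That leaves anatomy. Actin also marks vessels and the muscularis mucosae, but position and laminin staining let us distinguish them from the outer muscle coat. Oblique cuts would inflate thickness, which transverse sectioning limits. The short pulse gives labelled cells little time to leave the crypt, so our count reasonably represents S-phase cells per crypt, with the EdU-free control revealing nonspecific click signal.

We should go ahead as planned. Some residual fluorescence is possible, but we can be fairly confident that it poses little risk to either the crypt counts or the muscle thickness.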